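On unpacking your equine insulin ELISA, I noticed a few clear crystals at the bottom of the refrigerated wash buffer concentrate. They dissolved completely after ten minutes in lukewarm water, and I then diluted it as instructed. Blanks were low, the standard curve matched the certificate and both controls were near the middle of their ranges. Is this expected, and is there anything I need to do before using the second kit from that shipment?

Yes, this is expected. Salts in concentrated wash buffer often crystallise in the refrigerator, and gently warming the bottle until they dissolve restores the correct concentration. Your blanks, curve and controls show that the assay performed properly, so you can use those results.

The second kit needs no special treatment. Store it as labelled and check the concentrate while the reagents come to room temperature. If you see crystals, warm it in lukewarm water as before and swirl until clear before measuring any out, since undissolved salt would leave that portion too weak. Then dilute as instructed and use it at room temperature.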